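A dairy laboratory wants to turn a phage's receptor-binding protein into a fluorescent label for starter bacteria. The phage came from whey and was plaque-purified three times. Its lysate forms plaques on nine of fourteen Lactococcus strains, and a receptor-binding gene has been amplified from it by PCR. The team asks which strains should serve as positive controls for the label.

The answer follows from how a plaque table arises. A strain scores positive whenever anything in the tube replicates on it. Repeated picking can leave two unrelated phages together, so if they infect the sets of strains A and B, then

observed range = A ∪ B.

The amplified gene belongs to one genome. Strains infected only by the other phage could therefore make a working label look defective. The table cannot reveal this, so independent evidence is needed.

Each phage contributes its own DNA and particles. Assemble reads from the assayed lysate de novo, inspect every well-covered contig, and look for separate capsid and tail size groups by electron microscopy.

If two types appear, use the fact that tail length L is roughly proportional to tape measure gene length G. Writing L ≈ kG for each and dividing gives

L₁/L₂ ≈ G₁/G₂.

This provisionally pairs genomes with particles, provided the tail difference clearly exceeds measurement scatter.

Finally, find which genome carries the amplified gene. Test plaques from all nine strains by PCR specific to that genome, with uninfected lawns as controls. Choose positive controls from the strains on which it demonstrably replicates.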